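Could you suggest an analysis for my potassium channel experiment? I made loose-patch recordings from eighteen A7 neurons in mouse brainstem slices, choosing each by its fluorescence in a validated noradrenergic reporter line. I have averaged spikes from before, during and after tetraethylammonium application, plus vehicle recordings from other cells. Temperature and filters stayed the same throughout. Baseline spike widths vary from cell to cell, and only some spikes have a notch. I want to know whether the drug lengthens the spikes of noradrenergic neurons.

Measure spike duration in milliseconds and make the usual paired comparison.

Absolute width causes trouble when it is used to decide which unidentified pontine cells are noradrenergic, because their durations overlap those of their neighbors. For that job, you would divide the time from onset to trough by the time from onset to the baseline crossing, and shortlist cells above roughly 1.7. Your cells were chosen by a validated reporter, so their identity does not depend on shape. Keep them whether or not they have a notch.

Choose one definition of duration, such as onset to trough, and apply it to every average without knowing the treatment. Exclude unstable recordings by a rule set in advance. Subtract each cell's baseline duration from its duration in the drug, then compare those changes with the changes under vehicle, allowing for cells that came from the same mouse. Report the difference with a confidence interval, and check for recovery during washout.

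Do not normalize to the first phase, since that would cancel any uniform lengthening the drug produces.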